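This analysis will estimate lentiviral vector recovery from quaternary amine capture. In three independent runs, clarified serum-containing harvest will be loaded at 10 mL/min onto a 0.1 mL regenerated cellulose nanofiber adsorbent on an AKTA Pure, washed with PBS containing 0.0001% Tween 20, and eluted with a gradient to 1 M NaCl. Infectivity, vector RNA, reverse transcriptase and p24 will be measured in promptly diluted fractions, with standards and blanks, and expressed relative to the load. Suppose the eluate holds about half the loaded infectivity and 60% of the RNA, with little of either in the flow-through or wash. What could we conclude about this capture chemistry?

Your flow rate is 100 bed volumes per minute, giving only 0.6 seconds of contact, so binding could conceivably lag. However, a vector diffuses roughly 2 μm in that time, comparable to the gaps between fibers. Slow binding or saturation by serum proteins would also put vector in the flow-through, where you find little.

Salt could inactivate the eluted vector, but 50% infectivity against 60% RNA means that infectivity per genome is about 80 to 85% of its starting value. That accounts for at most about ten percentage points, is within typical assay error, and fits with prompt dilution.

The larger loss is the 40% of RNA that never appears. Multipoint binding to quaternary amines can strengthen over minutes, and loading an illustrative 100 mL would keep the earliest particles bound for ten minutes. Retention on the adsorbent is therefore likely, although tubing losses could contribute.

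You could conclude that this chemistry captures vector efficiently and returns about half as infectious material under these conditions, with incomplete elution probably the main loss. Check whether p24 and reverse transcriptase agree, remembering that free p24 can flow through. A detergent strip assayed for RNA and p24 would test retention, and a shorter bound time is the first improvement to try.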